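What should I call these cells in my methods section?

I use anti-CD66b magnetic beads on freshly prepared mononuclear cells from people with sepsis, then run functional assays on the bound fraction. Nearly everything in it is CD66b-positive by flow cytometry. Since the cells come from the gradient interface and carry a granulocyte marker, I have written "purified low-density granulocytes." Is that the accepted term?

That name claims more than you measured. The bound fraction in sepsis may include CD14⁺CD15⁻ monocytic cells with dim CD66b, which count as positive just as the bright granulocytes do. Write "CD66b⁺ cells enriched from PBMCs, which may include granulocytic and monocytic cells." From now on, add CD14 to every preparation's stain and view it against CD66b on live single cells, leaving monocytes in your scatter gate. Report the bright CD14⁻ and dim CD14⁺ percentages per patient, as there is no dependable figure to borrow. To attribute a function to granulocytes, sort the bright CD14⁻ cells first.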